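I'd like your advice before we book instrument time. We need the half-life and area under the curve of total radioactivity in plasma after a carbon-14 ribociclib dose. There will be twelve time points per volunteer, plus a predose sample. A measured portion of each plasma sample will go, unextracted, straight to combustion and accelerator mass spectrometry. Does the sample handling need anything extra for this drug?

No. The trouble with ribociclib arises in metabolite profiles of extracted plasma, where an unstable hydroxylated metabolite can be absent despite about 90% recovery. You are combusting whole plasma, so there is no extraction in which to leave label behind, and carbon-14 counts the same whichever metabolite carries it.

Run your usual standards and blanks, subtract each volunteer's predose background, and convert to drug equivalents using the dose's specific activity. Calculate the area by the trapezoidal rule and the half-life from the terminal log-linear slope. Book the instrument and proceed as planned.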